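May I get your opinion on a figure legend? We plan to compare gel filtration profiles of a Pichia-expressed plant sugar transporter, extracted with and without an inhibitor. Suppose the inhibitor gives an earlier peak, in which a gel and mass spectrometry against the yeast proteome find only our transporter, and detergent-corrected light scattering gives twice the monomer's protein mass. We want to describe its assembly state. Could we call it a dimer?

Yes. A shift misleads when the added mass is unidentified. For example, reserpine supplied only at extraction puts some truncated, Pichia-made VMAT2 into a drug-free complex with host oxidase. That outcome varies between labs, so people seeking bound VMAT2 dose after purification and check occupancy themselves.

Your composition data would exclude a host partner, and the corrected mass would establish two copies. Since your claim concerns assembly alone, it needs no extra dose or occupancy assay. Show the light-scattering trace beside the protein identification, and label the peak as a dimer.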